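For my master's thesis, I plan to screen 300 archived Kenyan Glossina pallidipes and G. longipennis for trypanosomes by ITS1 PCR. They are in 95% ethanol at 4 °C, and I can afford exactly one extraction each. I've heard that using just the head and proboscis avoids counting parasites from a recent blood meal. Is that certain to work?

Yes, that extract detects T. vivax, T. congolense and T. brucei in both your species. Avoiding meal-derived positives is less certain: it should cut them down, but some can remain. The expectation comes from bench experience of signals lasting around a day in heads and up to eight in abdomens, and accuracy against dissection hasn't been established. With one extraction each, heads are the choice to make.

Note any visible blood, then cut off the head with the proboscis attached, changing blade and dish every time. Bleach your forceps (10%, over three minutes) and rinse between flies. Save the abdomens. Crush each head after freezing in liquid nitrogen, column-purify, and elute in 60 µL.

Use 20–200 ng DNA per 10 µL reaction, with 35 cycles and 58 °C annealing. Look for roughly 250 bp for T. vivax, 480 bp for T. brucei and 600–700 bp for T. congolense. Sequence representative bands, verify negative extracts with tsetse primers, and write up your findings as the prevalence of trypanosome DNA.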